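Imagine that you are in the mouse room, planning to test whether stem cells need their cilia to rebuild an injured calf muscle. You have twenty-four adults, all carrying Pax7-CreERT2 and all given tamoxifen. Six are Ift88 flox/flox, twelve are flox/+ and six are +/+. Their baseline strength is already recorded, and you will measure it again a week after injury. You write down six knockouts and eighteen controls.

Change that to three groups, and compare the knockouts with the six +/+ mice. Deleting even one Ift88 copy in these cells can reduce ciliation and regeneration, so those twelve heterozygotes can drag your control mean down. The effect you see is multiplied by (1 − ph), where p is their share of controls and h is their fraction of the knockout deficit. If they lie halfway, a third of your effect disappears. Evidence for the size of h is sparse, so estimate it yourself as (control − heterozygote)/(control − knockout).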